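A plant biologist would naturally assume that a product is best measured when gene expression peaks. For the bioplastic PHB in infiltrated Nicotiana leaves, however, that peak comes at three to five days, when working constructs can yield nothing detectable. Polymer appears to accumulate slowly, and is measurable by day thirteen after repeat infiltration.

Neuroscientists may similarly assume that equal resting times make brain slices comparable. Yet the capacity to weaken synapses emerges more slowly after cutting in aged rat tissue, for uncertain reasons, and a deficit at four hours has largely gone by six. Both schedules report lateness as inability.

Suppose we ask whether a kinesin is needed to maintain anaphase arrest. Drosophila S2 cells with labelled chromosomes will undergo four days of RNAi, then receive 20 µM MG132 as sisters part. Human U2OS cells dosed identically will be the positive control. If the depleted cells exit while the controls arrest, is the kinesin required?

The control and the test are different materials on one clock, so a difference in speed can masquerade as a lost capacity. U2OS cells resemble the early reporter or the younger slice, and S2 cells their slower counterparts. Even undepleted S2 cells exit under this schedule, so the kinesin would be blamed without evidence.

Sampling later cannot help once cyclin B is gone. S2 cells instead need MG132 roughly 30–60 minutes ahead of onset, probably because uptake is slow. Mark many metaphases in depleted and mock-treated S2 cultures, add 20 µM, and image every five minutes for at least two hours. Select cells entering anaphase 30–60 minutes after addition. Since that window rests on limited evidence, confirm that the mock-treated cells arrest within it before interpreting any exit after depletion.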